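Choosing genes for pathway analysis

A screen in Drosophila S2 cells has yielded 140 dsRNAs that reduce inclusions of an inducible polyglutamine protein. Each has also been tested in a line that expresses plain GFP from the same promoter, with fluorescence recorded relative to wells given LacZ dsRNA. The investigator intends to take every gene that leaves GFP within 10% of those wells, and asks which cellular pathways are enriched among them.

An enrichment analysis inherits every error in its gene list, and this list depends on one reagent. LacZ has no counterpart in the fly, but its dsRNA can silence a fly gene through a short sequence match. If that lowers expression, hits that lower it equally will pass, and transcription or translation genes may be mistaken for regulators of aggregation. Replication cannot expose an error that every comparison shares.

If the control gives a fraction c of the neutral signal, a tolerance t admits losses of up to 1 − c(1 − t). Were c 0.8, the 10% filter would admit a 28% loss. Build the list as follows.

1. Search both control strands against the fly transcriptome for 19-nucleotide matches. Prefer a control with none.
2. Make the decisive comparison by plating untreated cells, LacZ dsRNA and an unrelated control dsRNA together, all induced identically. Existing wells without dsRNA can give a first indication.
3. Estimate each control's ratio to untreated cells, with a confidence interval from independent experiments. Record per-cell intensity as well as percent positive, since dimmed cells can still count as positive.
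4. If all three agree well within your tolerance, keep the baseline. If one control alone is low, replace it. If both are equally low, suspect a general dsRNA effect and keep dose-matched controls.
5. If LacZ is biased, provisionally multiply each hit's ratio by c. Retest retained hits against a validated control in both lines, because aggregation may also be affected.
6. Titrate the inducer to find the smallest expression loss that reduces inclusions, and set your tolerance below it.
7. Confirm hits with non-overlapping dsRNAs, rank them by remaining expression change, and analyze those that hold against either clean control.

The evidence for this bias is limited and qualitative, so measure it before assuming it. Until then, describe the genes only as indistinguishable from a LacZ dsRNA of untested neutrality.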